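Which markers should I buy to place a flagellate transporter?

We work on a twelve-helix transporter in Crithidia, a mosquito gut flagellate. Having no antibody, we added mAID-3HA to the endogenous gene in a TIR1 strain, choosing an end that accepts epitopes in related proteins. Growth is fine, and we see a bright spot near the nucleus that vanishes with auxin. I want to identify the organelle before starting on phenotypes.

First build a sister strain with 3HA alone, keeping everything else identical, and identify the organelle in that. An end that tolerates epitopes may not tolerate mAID. Your spot could be stalled protein, with just enough escaping to keep the cells healthy.

Buy endoplasmic reticulum, Golgi and candidate destination markers, then compare the untreated strains across the cell cycle. If the patterns differ, favor 3HA and check another tag position, since evidence for this effect is limited. After that comparison, use your existing strain for depletion, backed by degron-free rescue and an independent knockdown.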